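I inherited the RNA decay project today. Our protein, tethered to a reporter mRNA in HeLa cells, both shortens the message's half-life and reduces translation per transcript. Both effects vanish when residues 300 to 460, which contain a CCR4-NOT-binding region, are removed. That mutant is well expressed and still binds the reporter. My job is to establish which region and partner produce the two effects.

All I can write today is that the mutant is inactive. Either effect could live just outside 300 to 460 and have been disabled by so large a cut, with expression and RNA binding none the worse.

I need two sets of constructs in one isoform. Tagged, tethered truncations from both ends will show the smallest working fragment, and whether anything works without this region. Abutting 20-residue deletions from roughly 240 to 520 will show what the full protein requires. For each readout I'll compute (mutant − empty vector)/(wild type − empty vector), with controls run alongside.

If only a flank proves necessary and also works alone, I'll move the assignment there. A hit inside supports the old assignment. No hits would send me to fragments to examine redundancy, spacing and folding.

Even a small hit might just shorten a linker, so each gets length-matched scrambled replacements. I must score decay and translation separately, because a probable spacer for one could carry sequence needed for the other. CCR4-NOT contact mutations can wait until both maps agree.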